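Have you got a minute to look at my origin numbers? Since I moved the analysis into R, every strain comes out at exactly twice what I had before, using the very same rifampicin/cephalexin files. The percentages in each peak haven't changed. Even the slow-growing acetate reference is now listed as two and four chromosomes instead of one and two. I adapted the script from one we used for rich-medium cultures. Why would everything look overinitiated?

Your script is almost certainly calling the first peak two chromosomes, an assumption left over from the rich-medium version. The same files and percentages with an exact doubling point to labelling, so your cells aren't overinitiating.

Look for labels such as c(2, 4, 8), an expression like 2^i that should be 2^(i - 1), or a reference peak assigned a value of two. Print the fluorescence per chromosome: it should equal the position of the first acetate peak. If it's half that, fix the calibration. If it matches, fix the labels or a later multiplication.

Assign every peak by its fluorescence relative to that run's acetate reference, since a fast-growing sample's first peak really can be two or four. Rerunning should then reproduce your old numbers.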